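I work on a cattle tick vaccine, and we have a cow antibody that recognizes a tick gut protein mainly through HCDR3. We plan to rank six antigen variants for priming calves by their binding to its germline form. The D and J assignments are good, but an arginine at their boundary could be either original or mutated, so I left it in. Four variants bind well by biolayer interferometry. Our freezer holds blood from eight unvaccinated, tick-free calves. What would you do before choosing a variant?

Calling those four variants good primers could credit them with binding that depends on an arginine few calves carry. Substituting the D-encoded residue would not resolve this, since trimming, added nucleotides and the J segment can make something else commonest in new junctions.

Sequence the heavy-chain repertoires of your eight calves deeply. Write an amino acid query spanning the reverted D motif to the J-encoded end of HCDR3, keeping the spacing and anchoring that end. Accept anything at the arginine position, and accept germline or mature residues at mutated D positions. Place no condition on the V-D junction. Begin with loops as long as yours, and widen the range if hits are few.

Count each clonotype once per calf, then divide each residue's count by all matches. Build the antibody with the leading residue, however it affects affinity, and measure all six variants again.

Support for this approach comes from one position in one human antibody, so verify that the leader recurs across calves and survives omitting each. Then test promising antigens against several natural calf junctions.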